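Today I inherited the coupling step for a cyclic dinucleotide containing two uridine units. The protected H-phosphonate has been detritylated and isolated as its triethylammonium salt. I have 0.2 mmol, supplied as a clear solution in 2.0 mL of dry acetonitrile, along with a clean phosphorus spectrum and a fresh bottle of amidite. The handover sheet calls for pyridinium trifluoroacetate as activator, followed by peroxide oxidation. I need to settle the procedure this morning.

Would this need dichloroacetic acid and pyridine first? That treatment matters when a detritylated triethylammonium salt barely dissolves in acetonitrile, because changing activators leaves the solubility problem untouched. But 0.2 mmol in 2.0 mL is 0.1 M, and the solution is clear. My salt is already dissolved at coupling concentration, so there is no solubility problem to correct. I'll follow the sheet, adding pyridinium trifluoroacetate and 1.3 equivalents of amidite. After my routine phosphorus NMR check for the phosphite triester near 140 ppm, I'll oxidize and carry on.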